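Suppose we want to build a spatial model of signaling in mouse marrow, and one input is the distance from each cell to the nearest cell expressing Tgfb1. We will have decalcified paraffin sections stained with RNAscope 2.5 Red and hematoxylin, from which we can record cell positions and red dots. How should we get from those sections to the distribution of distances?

The red deposit can be seen both by its color and by its fluorescence, and the two views reveal different sets of cells. Brightfield shows mainly strong expressers such as megakaryocytes, whereas a TRITC/Cy3 filter shows signal in most marrow cells on the same slide.

1. Let S be the set of cells called positive. For cell i, the required distance is d(i) = min distance(i, j), taken over all other cells j in S.

2. Removing members of S can never reduce that minimum. Brightfield omits many weak expressers, so it inflates the distances, turning them largely into distances to megakaryocytes.

3. We therefore need fluorescence to define S. Photograph each field in brightfield for outlines and positions, then in widefield fluorescence, exposed for weak dots. Add a shorter exposure where strong cells saturate.

4. Overlaying the images and counting fluorescent dots within each outline is a reasonable starting measurement. Write that count as n = t + b, where t comes from the transcript and b from autofluorescence or nonspecific deposit. Leave out diffuse signal and signal shared with the green channel, since bone and red cells autofluoresce.

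5. A matched dapB section, imaged identically, has t = 0 and so gives the distribution of b. The assumed step is that this background also represents the Tgfb1 section.

6. False positives would shorten the distances, so choose a threshold k from that distribution, for example the smallest count reached by fewer than 1% of dapB cells. Then S contains the cells with n ≥ k.

7. Degraded RNA also lowers t. Treat cells outside S as not detected only after a positive-control probe confirms preservation.

Membership in S does not imply equal expression, so retain signal strength as a separate variable. Give the model distances computed from brightfield positions and the fluorescence-defined set.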